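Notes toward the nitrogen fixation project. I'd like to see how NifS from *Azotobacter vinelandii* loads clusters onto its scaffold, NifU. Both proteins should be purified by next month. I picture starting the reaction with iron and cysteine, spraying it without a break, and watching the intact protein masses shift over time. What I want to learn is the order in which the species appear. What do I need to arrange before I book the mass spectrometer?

The main thing to settle is the liquid, since NifS will have to work in whatever I spray. By habit I'd pick ammonium acetate. But that inhibits IscS-driven cluster assembly on *E. coli* IscU, and acetate also inhibits some other pyridoxal phosphate enzymes. I can't assume the same for NifS, so I'll treat it as a risk and measure it. Otherwise I might take a stalled reaction for a long-lived intermediate or a bad preparation.

First I'll make three anaerobic buffers: 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl. I'll check that each reads pH 8.0. If I decide to spray from weaker acetate, that is the concentration I must test.

Next I'll run the reaction in each, with exactly the same protein and reagent concentrations, and follow 456 nm for about 25 minutes. I'll subtract the starting absorbance, since NifU may already carry cluster. Any gap from Tris/NaCl is the net price of that volatile buffer, whether through slower building or faster loss.

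If acetate keeps up with Tris/NaCl, I'll simply use it.

If formate clearly does better than acetate, I'll infuse in formate. The working *E. coli* mixture is anaerobic 200 mM ammonium formate, pH 8.0, with 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. My first attempt will keep all of that and substitute only my proteins.

If the two lag equally, I'll react in Tris/NaCl and exchange timed samples into 250 mM ammonium acetate, pH 8, accepting that loosely held iron may wash off.

Whichever route I take, I'll read the spectra as trends beside the optical curve, because ion shares needn't equal solution shares. I'm booking the spectrophotometer first, and the mass spectrometer for the week after.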